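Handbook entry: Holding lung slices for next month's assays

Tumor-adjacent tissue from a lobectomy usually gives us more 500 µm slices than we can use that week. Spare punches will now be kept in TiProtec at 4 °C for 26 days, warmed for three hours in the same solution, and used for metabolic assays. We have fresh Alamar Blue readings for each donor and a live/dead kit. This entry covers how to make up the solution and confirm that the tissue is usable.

1. Leave out both iron chelators, deferoxamine and LK 614. They make little metabolic difference through two weeks, but can leave activity about twofold lower at three weeks and fivefold lower at four.
2. Judge punches by Alamar Blue after rewarming, using 100 × (stored − blank) / (fresh − blank). Live/dead staining misses this loss because metabolically impaired cells can keep intact membranes.
3. Before committing valuable tissue, compare both formulations within donors for the full 26 days. The evidence is limited, and a shorter pilot could make them look equivalent.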